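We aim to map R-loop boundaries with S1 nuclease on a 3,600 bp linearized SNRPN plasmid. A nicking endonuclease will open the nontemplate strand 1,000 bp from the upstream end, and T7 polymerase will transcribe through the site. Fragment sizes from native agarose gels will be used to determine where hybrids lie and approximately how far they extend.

The natural first move is to map only the S1 products that RNase H abolishes. Here that would discard the informative fragments, which appear when RNase H strips the protective RNA from the template while S1 is present.

We will therefore cross nicking, transcription, S1 and RNase H in all sixteen combinations, adding the enzymes together where both are used. Nicking must be efficient, and S1 must leave nicked, untranscribed DNA nearly intact.

The complete combination should yield a sharp 1,000 bp band marking the nick. Hybrid extent will be estimated as 3,600 − 1,000 − smear size, so a provisional 100–200 nucleotides predicts a smear at 2,400–2,500 bp. Loss of the S9.6 supershift will establish RNA removal, without implying reannealing.

We will also delay S1 by several intervals after RNase H. If cleavage occurs only with simultaneous addition, we will try a completed RNase H predigestion as the negative control. If it survives the delays, we will use untranscribed and unnicked DNA as the negatives and map from the double digest.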